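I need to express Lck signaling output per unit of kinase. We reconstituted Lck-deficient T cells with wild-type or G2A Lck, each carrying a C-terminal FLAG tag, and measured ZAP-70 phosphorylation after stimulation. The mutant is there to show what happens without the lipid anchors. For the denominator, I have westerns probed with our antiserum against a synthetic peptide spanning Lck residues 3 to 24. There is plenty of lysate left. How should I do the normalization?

Take the denominator from an anti-FLAG blot. Your antiserum may barely detect myristoylated Lck while detecting G2A well. That would undercount wild-type kinase and inflate its output per molecule. This can happen on a denaturing blot with a polyclonal whose immunogen omits Gly2, perhaps because the fatty acid hides a dominant epitope nearby. The mechanism is untested and the evidence comes from one antiserum, so check yours before using the existing blots.

1. Prepare wild-type Lck as the modified standard and G2A as the unmodified standard.
2. Confirm modification by tritiated myristate labeling or intact mass. Myristate adds 210 Da, and any palmitate adds further mass. Labeling alone does not show that modification is complete.
3. Mutate the palmitoylated cysteines, Cys3 and Cys5, both with and without G2A. Losing Gly2 usually removes palmitate too, so you need these controls to help separate the effects of the two lipids and the substitutions. Both cysteines lie within your immunogen, so changing them could itself affect binding.
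4. Run dilution series of the standards beside your samples, and probe with both the antiserum and anti-FLAG. Strong FLAG signal with weak serum signal points to masking rather than poor loading or transfer.
5. Using only the linear range, divide serum signal by FLAG signal and normalize to the G2A standard. Call the result R for each sample and r for a fully myristoylated standard.
6. If r is near one, your existing blots measure total Lck. If it is near zero, they report unmyristoylated Lck, whose fraction is (R − r)/(1 − r). This assumes that signals add linearly, so verify it with known mixtures. A missing band says nothing about myristoylation unless FLAG is positive.
7. Divide each ZAP-70 phosphorylation value by the FLAG signal from the same lysate, with both corrected for loading, and then compare the lines.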